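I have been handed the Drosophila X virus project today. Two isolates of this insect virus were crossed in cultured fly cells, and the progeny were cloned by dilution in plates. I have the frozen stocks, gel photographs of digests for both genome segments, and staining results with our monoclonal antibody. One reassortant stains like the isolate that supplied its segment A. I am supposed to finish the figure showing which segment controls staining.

I should sequence the stock that was actually stained, then repeat the staining on several freshly purified, genotyped subclones. A well can receive multiple particles, and those gels could miss a substantial second version of either segment, along with almost any mutation. I will sequence our parental stocks alongside it, checking the raw traces for paired parental peaks at several sites and for new changes. If the subclones disagree, I will suspect a mixture. If they agree, they could still share a mutation, so I also want an independently derived reassortant before labelling the figure.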